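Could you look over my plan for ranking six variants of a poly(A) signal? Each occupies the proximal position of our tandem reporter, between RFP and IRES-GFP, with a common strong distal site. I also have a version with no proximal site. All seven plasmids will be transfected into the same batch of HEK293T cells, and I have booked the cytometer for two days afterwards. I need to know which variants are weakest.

Keep your booking. Transient reporters become a concern when the question is whether different cell lines process the same site differently. Free plasmid can mask such a difference, which is when piggyBac integration is worth the extra weeks. All your variants will be read in HEK293T, and transient transfection is adequate for ordering site strengths in one background.

Transfect equal amounts of each plasmid on three separate days, including untransfected and single-colour wells for gating and compensation. At about 48 hours, gate on RFP-positive single cells and find the median log2(RFP/GFP). Subtract the value for that day's construct lacking a proximal site. The variants with the lowest corrected values are the weakest, because they let the most transcripts continue through GFP. Use the independent transfections as your replicates.

Check that GFP remains above background for the strongest variants, since these leave very little long transcript and may be hard to tell apart. Then report the order as relative site strength in HEK293T.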